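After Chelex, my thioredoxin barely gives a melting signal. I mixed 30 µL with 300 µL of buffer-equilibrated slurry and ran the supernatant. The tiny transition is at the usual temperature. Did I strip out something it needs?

Probably not. Dilution is the likeliest explanation: 30 µL into 300 µL of slurry is roughly five- to tenfold, depending on how much was liquid. Ordinary thioredoxin needs no metal or cofactor to fold, and the unchanged melting temperature suggests that what remains is normal protein.

Some may also have stuck to the resin, since Chelex is a cation exchanger, particularly at low salt or below the protein's pI. To tell these apart, dilute untreated stock by the same estimated factor in the same buffer and run it beside the supernatant at identical settings. Similar signals mean dilution explains it. If the treated sample has much lower initial fluorescence, wash the beads with buffer containing 0.5 M NaCl and look for released protein.

Next time, use about 3 to 5 µL of settled, drained resin per 30 µL of protein, with around 150 mM NaCl. Mix gently for 30 to 60 minutes, spin, and check A280 before loading. Check the pH after equilibrating the resin too, as Chelex tends to push it up.

If recovery is still poor, treat only the buffer with Chelex, incubate the protein with 1 mM EDTA, and spin desalt into that buffer. For today's sample, raise the excitation power or concentrate it in a 3 kDa cutoff filter.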